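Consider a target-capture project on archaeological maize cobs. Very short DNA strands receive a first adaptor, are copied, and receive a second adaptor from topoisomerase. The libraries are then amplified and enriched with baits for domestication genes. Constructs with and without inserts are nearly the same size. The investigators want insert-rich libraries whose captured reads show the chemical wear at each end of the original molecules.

Start from the signal. Deamination turns cytosine into uracil, which is read as thymine, so single-stranded libraries should show excess C-to-T at both ends.

To reach capture, a molecule must amplify, which requires both adaptors. Topoisomerase gives the second adaptor to the original strand, while the copy acquires it through later fill-in. Digesting uracil-marked dimers with uracil-DNA glycosylase and APE 1 therefore also cuts damaged originals before their copies are complete. Baits cannot recover what was lost.

This argument does not predict which end suffers. Limited evidence indicates that 3′ damage disappears while 5′ damage, yield and mapping remain normal, which treated and untreated aliquots can verify.

It follows that dimer control should avoid uracil excision. Substitute an abasic dSpacer for the uracil near the 5′ end of a short, 5′-phosphorylated, HPLC-purified first adaptor. Ligate, copy with Taq, add the second adaptor and purify. Skip both enzymes, fill in at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase. Suppression weakens at very low input, so inspect a blank, dilutions and both damage curves before capture.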